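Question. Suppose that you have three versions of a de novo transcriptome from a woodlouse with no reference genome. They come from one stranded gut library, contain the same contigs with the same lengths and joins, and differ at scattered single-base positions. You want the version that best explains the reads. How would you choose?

Model answer. This resembles a choice that could hinge on the measuring tool. That danger arises when candidates trade one virtue against another and different tools weight those virtues differently.

Assemblers make such trades. RSEM-EVAL tends to favour completeness even with heavy duplication and misassembly, whereas TransRate favours lean, correct output even in fragments. Their rankings can nearly reverse, though reports are mixed, so a choice among assemblers should be checked under both, with separate measures of full-length recovery and redundancy.

Here the contigs, lengths and joins are shared. No version can gain by including more transcripts, dropping copies or breaking a difficult gene into pieces. All that remains is how well the bases match the reads, which a read likelihood measures. I would therefore run RSEM-EVAL on each version with identical reads and settings, and keep the highest scorer.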